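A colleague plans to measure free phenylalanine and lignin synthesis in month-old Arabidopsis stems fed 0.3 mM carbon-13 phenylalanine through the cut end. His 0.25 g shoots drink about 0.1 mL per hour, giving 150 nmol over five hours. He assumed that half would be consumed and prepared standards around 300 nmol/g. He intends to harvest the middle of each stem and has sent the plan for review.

Most people would begin with this budget, subtracting consumption from uptake and spreading the remainder through the shoot. It can overestimate free label in the middle of the stem a hundredfold. The lignifying base meets the feed first and appears to act as a strong sink. Extra phenylalanine also seems to speed lignification, so consumption is easily underestimated. Expect roughly 20–30 times less free label above the first 2 cm than within it, even when uptake is brisk and native pools are uniform. He should change both his standards and his tissue.

1. Cut the stems under water, keep the cauline leaves, and feed in Murashige and Skoog medium. Rinse the harvested pieces to remove surface label.

2. Measure labeled and unlabeled phenylalanine in consecutive 2 cm segments before committing the main batch. This pilot matters most. Assay leaves, flowers and siliques separately, since the stem may not predict them.

3. Center upper-stem standards near one-twentieth of the basal labeled concentration. A span of about 0.2–100 nmol/g is a reasonable start, to be adjusted against a pilot extract. Cover native phenylalanine too, at tens of nmol/g.

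4. Measure flux in the basal 2 cm, pooling about ten segments per replicate at each time. Whole stems would mix well-labeled and barely labeled tissue.

5. Fit the slope of labeled lignin monomers against time. Cleavage releases only some subunits, so multiply by the ratio of total lignin to released monomers measured in this material.

6. Follow pool sizes alongside enrichment, which is labeled/(labeled + unlabeled), because pools can keep growing after enrichment levels off. Compare doses before calling the flux native, since feeding may alter both the rate and the monomer ratios.

Basal capture is an inference from limited evidence, and much of the label is untraced. He should repeat the pilot whenever he changes the precursor, dose, duration or genotype.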